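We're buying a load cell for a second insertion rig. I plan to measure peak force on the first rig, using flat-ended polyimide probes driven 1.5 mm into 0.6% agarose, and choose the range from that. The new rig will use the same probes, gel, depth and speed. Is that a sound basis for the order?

Yes, it is. Flat ends cause trouble when you try to explain a rising force, because in shallow agarose they open conical cracks, and the climb is easily taken for simple shaft friction. Labs differ on this, so such an explanation would need crack images and a withdrawal check. You only need the size of the load under identical conditions, and that load is real whatever produces it. Run several insertions in fresh gel, take the highest peak, add your usual safety margin, and order a cell that covers it.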